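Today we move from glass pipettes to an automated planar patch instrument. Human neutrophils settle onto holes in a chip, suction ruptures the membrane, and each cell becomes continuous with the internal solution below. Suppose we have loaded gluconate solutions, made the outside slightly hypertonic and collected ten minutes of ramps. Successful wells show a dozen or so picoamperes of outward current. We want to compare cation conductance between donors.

Ask yourselves what the cell experiences. Its cytoplasm is being washed out, just as it would be through a pipette. In a neutrophil, that is enough to open the so-called swelling-activated anion channels, even though nothing swells. And gluconate gets through them, about a sixth as readily as chloride. Anions coming in look just like cations going out, so your donor difference might belong to the wrong channel.

What do we change? Put 100 micromolar NPPB in every external reservoir, including the washes. Check beforehand that it leaves your cation current alone. Or, if you need no internal messengers or chelators, gain access with amphotericin and skip the rupture, remembering that the oxidase may switch itself on.

Keep the internal ionic strength close to 150 millimolar, because lowering it makes matters worse.

Now, I cannot tell you how large the remainder will be on your chip. Program a final exchange into chloride, with the same free divalents and a junction potential correction. If the outward current jumps, you still have anion channels to block.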